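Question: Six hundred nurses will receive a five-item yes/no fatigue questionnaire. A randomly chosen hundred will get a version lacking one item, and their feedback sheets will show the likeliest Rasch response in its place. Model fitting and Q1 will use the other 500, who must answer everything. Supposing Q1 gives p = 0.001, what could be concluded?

Model answer: Leaving people out raises the question of selection bias, but these hundred are chosen at random.

The plan does replace unknown outcomes with best guesses. Such entries lack the chance variation a model predicts, and can make a correct model look wrong. When many likeliest answers enter a Rasch analysis, they put a step into a smooth response curve, and Q1 often rejects even after refitting. For that to happen, however, they must be in the table being tested.

Here they appear only on feedback sheets. Q1 sees 500 fully observed records, for which its false rejection rate is about the nominal level. The result should therefore be read in the ordinary way, as strong evidence that the five items do not jointly follow a Rasch model. Report the misfit, and examine observed and expected counts within score groups to find which items contribute.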